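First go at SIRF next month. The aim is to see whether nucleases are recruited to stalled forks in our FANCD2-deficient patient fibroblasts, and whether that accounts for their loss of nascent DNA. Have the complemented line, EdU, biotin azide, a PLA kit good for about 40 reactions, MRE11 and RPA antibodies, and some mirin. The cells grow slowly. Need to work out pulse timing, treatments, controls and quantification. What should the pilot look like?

I'd compare MRE11 SIRF in both lines: untreated, hydroxyurea, and hydroxyurea plus mirin. Pulse subconfluent cells with 125 µM EdU for 10 minutes, then fix or wash into 4 mM hydroxyurea for three hours. Give 50 µM mirin from 30 minutes before EdU onward.

First spend four reactions on hydroxyurea-treated cells: MRE11, RPA (positive control), no EdU, and anti-biotin alone. Three repeats of the six conditions, with matched biotin-biotin PLA, use the remaining 36. You'll need mouse and rabbit anti-biotin.

Spike the click with fluorescent azide (1:10) to find scarce S-phase cells. Count foci in 100 labeled nuclei per condition, comparing replicate means both raw and biotin-normalized, since degradation removes EdU.

Mirin may leave recruitment intact, so test causation by rescue of nascent DNA loss, ideally with parallel fibers.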